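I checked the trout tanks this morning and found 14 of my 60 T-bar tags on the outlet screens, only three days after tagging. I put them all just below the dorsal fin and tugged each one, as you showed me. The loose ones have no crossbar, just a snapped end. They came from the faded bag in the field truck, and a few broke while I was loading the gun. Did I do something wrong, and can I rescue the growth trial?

It's very unlikely to be your technique. The faded bag, snapped ends and breakages during loading point to plastic made brittle by heat and sunlight. Badly placed tags usually come out with the crossbar intact. At only three days in, the trial should be recoverable.

- Bend and pull a few unused tags from that bag alongside fresh ones. If only the old ones snap, discard the bag. If fresh ones break when fired through the gun, replace the needle or try another gun.
- Assume the other 46 may fail too, and re-mark them soon, while their numbers still identify them. I'd use PIT tags under anaesthetic, if your approval covers it. Fresh T-bars on the opposite side also work.
- Match the 14 untagged fish to the missing numbers by tank, starting length and weight, which will have changed little. Give any ambiguous fish a new identity.
- Weigh and measure all 60 during the same session and use that as your new day zero, so they all have the same handling history.

Until then, keep the fish in their current tanks and record which screen each loose tag came from. Leave buried crossbars alone, and watch the wounds for redness or fungus. In future, store tags somewhere cool and dark, and switch batches if any snap during loading.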